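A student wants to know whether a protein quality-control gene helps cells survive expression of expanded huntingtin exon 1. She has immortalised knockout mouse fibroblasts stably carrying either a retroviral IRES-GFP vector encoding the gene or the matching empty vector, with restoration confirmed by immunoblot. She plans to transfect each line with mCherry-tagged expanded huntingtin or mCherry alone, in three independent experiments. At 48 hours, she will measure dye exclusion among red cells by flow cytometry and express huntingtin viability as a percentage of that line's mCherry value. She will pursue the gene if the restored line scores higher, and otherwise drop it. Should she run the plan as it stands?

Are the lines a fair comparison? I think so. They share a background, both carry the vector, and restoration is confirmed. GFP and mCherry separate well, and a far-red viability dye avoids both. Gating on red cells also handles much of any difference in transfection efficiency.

What does dividing by mCherry assume? It assumes that making mCherry costs both lines the same. Yet one lacks a quality-control gene, already makes GFP and is now asked to overproduce another foreign protein. The tag alone could kill those cells while the restored line copes.

What would she see then? Suppose the knockout has 50% viability with mCherry and 45% with huntingtin, while the restored line has 90% and 81%. Both score 90%. She would drop a gene that had doubled survival, because its benefit was divided away. I cannot tell whether her cells behave like this, but her score could not distinguish it from no effect.

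So she should change the plan. In every experiment, each line needs wells given transfection reagent without DNA. At 48 hours she should measure their dye exclusion with the same gates except the red one, and check that the reagent itself affects the lines similarly. She should then divide both mCherry and huntingtin viability by that line's reagent-only value.

If mCherry stays near one in both lines, her original ratio is usable. If it falls only in the knockout, she should keep the reagent baseline and show both constructs. Better survival on that baseline is reason to pursue the gene, though the protection may be against expression stress in general.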